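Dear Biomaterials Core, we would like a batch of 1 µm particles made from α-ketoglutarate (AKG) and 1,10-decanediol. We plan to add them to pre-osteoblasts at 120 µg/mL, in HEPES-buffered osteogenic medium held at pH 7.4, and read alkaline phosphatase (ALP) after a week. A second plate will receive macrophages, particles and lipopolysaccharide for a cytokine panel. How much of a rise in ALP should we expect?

Acidification of the medium is the usual concern with a degrading polyester, but you are holding the pH at 7.4. We are more interested in the second monomer, which your plan treats as packaging. A material that falls apart around or within cells exposes them to all of its components, and a supposedly passive one can dominate the response.

In your case that component is decanediol, released one for one with AKG. Complete hydrolysis would give about 0.4 mM (120 divided by the repeat-unit mass of 284), below the 1 mM at which the free diol starts to slow proliferation. That margin is unreliable, possibly because pre-osteoblasts engulf the particles and concentrate the exposure. Expect ALP to fall strongly, and inflammatory cytokine expression to rise in the stimulated macrophages. AKG would look harmful, although diol toxicity is probably part of the explanation.

We recommend changing the order to 1,8-octanediol. Its particles raise ALP and mineralization while barely altering those cytokines, so the better tolerated diol is worth any loss of release time. We would melt it with equimolar AKG, stir for 36 hours at 120 °C under vacuum, and form the particles by homogenization.

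Titrate around 60 µg per well in 24-well plates, or 20–30 µg if you take our smaller, more active sonicated particles. Include untreated, diol-only and size-matched PLGA wells, and run the macrophages both with and without lipopolysaccharide.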